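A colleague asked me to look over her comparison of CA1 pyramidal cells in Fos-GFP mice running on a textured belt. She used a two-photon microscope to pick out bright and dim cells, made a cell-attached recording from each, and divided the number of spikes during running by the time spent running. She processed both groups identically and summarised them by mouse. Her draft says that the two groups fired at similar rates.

Her reading stands. I would question it if the rates had been inferred from calcium signals. In slices, Fos-induced CA1 pyramidal cells produce smaller transients per spike than non-induced cells, despite similar kinetics and intrinsic electrophysiology. Shared inference settings therefore probably undercount their spikes, and an apparent tie would suggest extra or differently patterned firing. Here, however, the microscope only guided the pipette. She counted action potentials electrically, so fluorescence per spike never entered the result. She should report the rates as calculated, with a confidence interval for the difference across mice.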